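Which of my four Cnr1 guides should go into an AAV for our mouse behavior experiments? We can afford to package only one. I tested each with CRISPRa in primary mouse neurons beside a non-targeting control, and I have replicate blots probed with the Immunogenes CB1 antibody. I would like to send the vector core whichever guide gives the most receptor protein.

Rank the guides on the weak 45 kDa band, where a working guide should give roughly two to five times control. The intense 33 kDa band hardly responds, so ranking on it, or on combined signal, could make good and poor guides look alike. Knockout validation doesn't ensure that a band reports increased expression.

Using linear exposures, divide each band's loading-adjusted intensity by its non-targeting average, and record both ratios. Labs disagree on how reliably this pattern holds, so retest your winner in new cultures with a different antibody before packaging.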